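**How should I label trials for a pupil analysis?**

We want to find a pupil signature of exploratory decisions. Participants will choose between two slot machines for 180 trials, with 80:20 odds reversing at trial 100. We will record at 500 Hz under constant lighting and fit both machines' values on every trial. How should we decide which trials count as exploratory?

**Best answer**

Your label will be inferred from behaviour, so consider what else produces that behaviour. Any category defined by an indirect sign also collects cases that show the sign for other reasons. Fine-scale maps of Neanderthal ancestry can suggest favourable selection where recombination is low, probably just because inherited segments are longer and easier to spot there.

The obvious rule is to label every lower-value choice exploratory. After your reversal, though, that usually means choosing the old favourite, which habit also produces. Your most habitual participants could supply the most "exploratory" trials, and the signature could partly be one of repetition. Starting after the fitted values cross won't fix this, as habit can take dozens more trials to fade.

Identify each person's favourite before reversal and use pre-choice values to make three sets:

- Take lower-value choices on the pre-reversal plateau as your main set.
- Keep post-reversal choices of the lower-valued old favourite separate, as ambiguous.
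- Report choices of the new option while it is still lower-valued separately too. They oppose habit, but are few and may reflect fast relearning.

This sorting isn't a validated correction, so test it on simulated players who differ only in habit or only in randomness.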